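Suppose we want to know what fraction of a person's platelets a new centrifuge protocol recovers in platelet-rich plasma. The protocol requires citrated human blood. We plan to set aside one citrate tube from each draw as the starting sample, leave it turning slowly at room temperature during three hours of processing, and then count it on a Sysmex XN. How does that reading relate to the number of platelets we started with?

Begin with what the analyzer sees. Nine parts of blood are mixed with one of citrate, and platelets bound in clumps are not counted individually. If N is the donor's count and f is the fraction still countable,

reading = N × f / 1.1.

Multiplying by 1.1 therefore gives N × f, which equals N only while f is near 1.

Slow rotation clumps platelets in citrate, bringing f to about 0.7 in three hours. Dividing by that baseline would inflate recovery by roughly 40% if the product were counted accurately. Nor can we simply divide out 0.7, since f varies widely between samples.

We must instead keep f near 1. Standing the tube upright only raises the three-hour value to about 0.85, whereas EDTA holds it near 1 even with rotation. Just fifteen minutes of rotation takes citrate to about 0.9, which I suspect reflects aggregates too small to score on a smear.

So we will invert the starting tube at collection, count it immediately, and use 1.1 times that reading as our baseline concentration, redrawing for any low baseline that came off the rotator.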